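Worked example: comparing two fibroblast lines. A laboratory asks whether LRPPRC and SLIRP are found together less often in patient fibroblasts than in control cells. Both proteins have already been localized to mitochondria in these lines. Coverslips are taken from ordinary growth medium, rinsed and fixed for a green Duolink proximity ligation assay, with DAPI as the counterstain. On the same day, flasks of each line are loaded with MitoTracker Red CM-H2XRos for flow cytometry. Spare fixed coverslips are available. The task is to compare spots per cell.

The coverslips can be counted in the usual way. MitoTracker Red CM-H2XRos becomes a concern when it is loaded before fixation into the cells whose PLA spots will be counted. It can then lower the count, possibly by different amounts in cells with different membrane potentials. In this experiment, the dye went only into the flasks used for cytometry. The cells on the coverslips never met it, so there is no dye-related loss to measure or correct.

The procedure is as follows.

1. After fixation in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and block. Handle both lines together.
2. Incubate overnight with the two primary antibodies. Include controls with a primary omitted and, ideally, cells lacking one target, so that background can be recognized.
3. Apply the PLUS and MINUS probes, ligate, amplify and mount with DAPI.
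4. Acquire z-stacks through whole cells at the same settings for both lines. A single plane would miss spots above and below it.
5. Make maximum projections, choose a threshold using the negative controls, and apply it to every image.
6. Divide total spots by the number of nuclei for each line. Repeat with independent cultures, and compare the lines across those experiments.

As with any mitochondrial protein pair, a lower count could simply mean that the patient cells contain less mitochondrial material. Measure mitochondrial area per cell by immunofluorescence on the spare coverslips. This suits the purpose better than the cytometry signal, which depends partly on membrane potential. If content differs, report mean spots per cell divided by mean mitochondrial area per cell alongside the original counts.

Because the location of the proteins is already established, no further stained PLA set is needed, and the comparison goes ahead with the material already prepared.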